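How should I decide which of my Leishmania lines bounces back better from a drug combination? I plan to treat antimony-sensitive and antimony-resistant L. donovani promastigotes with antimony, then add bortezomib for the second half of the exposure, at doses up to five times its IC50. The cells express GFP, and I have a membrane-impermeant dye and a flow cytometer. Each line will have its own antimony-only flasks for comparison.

Most people would divide each line's dye-negative, GFP-positive count by its control and pick the higher score. With this combination, that can pick the wrong line. The arrested sensitive line scores close to its control, yet most of its cultures fail to regrow within three weeks. The resistant line shows almost no viable cells at two to five times the IC50 and still regrows.

Why the reversal? My best guess is that unequal baselines account for some of it. The resistant control resumes dividing under antimony, so a sliver of that population may hold more cells able to restart a culture.

Wash several independent cultures for each line, dose and schedule, controls included, at 1800 × g for 10 minutes. Resuspend in drug-free medium at 26 °C and look weekly for motile promastigotes. At day 21, divide the number regrown by the number washed. Log absolute viable counts too, and hold negatives for six to eight weeks, since recovery can take five even after antimony alone. Choose your better-recovering line from those dated fractions.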